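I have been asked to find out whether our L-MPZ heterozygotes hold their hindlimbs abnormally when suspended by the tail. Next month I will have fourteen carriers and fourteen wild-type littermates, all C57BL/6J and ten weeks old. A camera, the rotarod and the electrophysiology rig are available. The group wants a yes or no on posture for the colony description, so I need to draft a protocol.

My biggest decision is how long to watch. These mice have mild neuropathy and tend to keep their hindlimbs spread for the first couple of minutes, then gradually close them. Most wild types stay spread for six. A half-minute clasping score would probably have me writing "normal" too soon.

I will get ethical approval for six continuous minutes and film every mouse, stopping if it shows distress. Before filming, I will fix the landmarks and the rule for choosing frames, so that I cannot favor striking poses. Someone else will code the files to hide genotype.

I will measure the angle between the hindlimbs at 1–2 minutes and 4–5 minutes, with the later angle as my primary outcome. Within each window I will compare the genotypes as groups, since there is no established cutoff for calling one mouse abnormal.

The longer test's advantage hasn't been established by direct comparison, so I will also score clasping and the angle in each video's first 30 seconds. A difference that appears only later means we keep the long test. A clear difference from the outset means we can test briefly, using whichever measure separates the groups. If they never differ, I will report a negative test that leaves neuropathy possible. None of those outcomes tells me why limbs close.

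Mild motor impairment is the likely reason, given the neuropathy and the sustained spread of wild types. But mice also go immobile during long suspensions, and carriers might hang more passively. I will follow any late difference with motor nerve conduction and three five-minute rotarod trials at 20 rpm. Deficits would strengthen the motor explanation without eliminating the other.

I am requesting six minutes, and the posture entry stays blank until I have the late angles.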